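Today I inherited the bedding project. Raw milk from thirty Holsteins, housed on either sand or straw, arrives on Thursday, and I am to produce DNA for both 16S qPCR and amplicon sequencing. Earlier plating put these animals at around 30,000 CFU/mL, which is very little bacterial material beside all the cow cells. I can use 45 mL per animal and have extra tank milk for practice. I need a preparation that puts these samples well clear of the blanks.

My most important decision comes before I touch the centrifuge: the EDTA has to go into the liquid milk. My instinct would be to collect the cells and loosen the pellet with EDTA afterward, but by then they are caught in clotted casein. However good the chelator arithmetic looks, I should expect three- to fourfold less signal that way. The likely reason is that casein hampers proteinase K during host depletion.

So I will combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to reach 30 mM. After 20 minutes at 13,000 × g and 4 °C, I will take off the fat and leave 1 mL of supernatant, checking that there is no clot. I will resuspend, spin for one minute at 16,000 × g and retain the pellet in 100 µL.

Next I have to remove cow DNA. The suspension gets 880 µL quarter-strength Ringer's and 20 µL proteinase K (20 mg/mL) for 30 minutes at 55 °C. I will spin for five minutes at 5,000 × g, discard the liquid, and give the pellet 10 U DNase I in 100 µL magnesium-containing buffer for 20 minutes at 37 °C. Ten minutes at 85 °C stops the enzyme.

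For lysis I need lysozyme with mutanolysin for 30 minutes, proteinase K for another 30, then bead-beating and a column. Skipping beads risks poor yield, while skipping enzymes shortchanges staphylococci and streptococci.

Libraries will get about 20 initial cycles and 10 for barcoding. I will pool replicate reactions if necessary, since 30 initial cycles would skew the profile.

Total DNA should fall about tenfold with depletion, so my yardstick is 16S Ct against blanks. Because the case for early EDTA rests on little evidence, I will first try both orders in replicate on the tank milk, diluting templates to spot inhibition. Both bedding groups then get identical handling.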